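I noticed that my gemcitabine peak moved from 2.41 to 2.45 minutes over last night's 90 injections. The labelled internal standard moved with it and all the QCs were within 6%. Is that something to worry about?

No, that's ordinary drift. A shift of 0.04 minutes is 2.4 seconds, or under 2%, across 90 injections. The labelled internal standard followed it and your QCs were well inside the usual 15% limit, so I'd accept the batch.

Small overnight shifts usually come from a change in room temperature, slight evaporation from the mobile phase, or the column settling as it sees more matrix. Gemcitabine is polar and often only lightly retained, so it readily shows these effects.

As you process the run, check that the last few peaks are fully integrated and sit comfortably inside the acquisition window. For the next batch, just keep the column oven on and the bottles capped, and make five or so conditioning injections before the calibrators.

I'd only investigate if retention kept moving in the same direction over successive batches, or came with broader peaks, rising pressure or a falling internal standard response. In that case, try fresh mobile phase first and then a new guard column.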